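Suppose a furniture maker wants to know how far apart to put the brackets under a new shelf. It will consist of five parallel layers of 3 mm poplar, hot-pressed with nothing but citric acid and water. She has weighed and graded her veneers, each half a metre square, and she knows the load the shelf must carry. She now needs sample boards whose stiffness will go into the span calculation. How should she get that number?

Ordinarily we would wet both sides of every joint, press, and bend the board. With this binder, that habit invites severe delamination, and her stiffness would describe loose layers sliding past each other.

She should put acid on just one side of each joint. The acid forms esters with lignin and carbohydrates, making the wood itself the adhesive. Why would a second coat hurt? Poorer contact, steam and wood damage are untested possibilities. We cannot even separate placement from dose without comparing one full coat, two half coats and two full coats.

Multiply the area in square metres by 134 to get grams of 50% solution, here 33.5. She sprays that onto one face of each of four sheets and dries the veneers at 60 °C for six hours. She piles them sprayed side up beneath an untreated fifth. At 180 °C, she applies 1.5, 3.0, 1.5 and 0.5 MPa for 5, 10, 2.5 and 2.5 minutes respectively. Once the edges prove intact and dry shear reaches 1 N/mm², she can measure bending stiffness and calculate her span.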